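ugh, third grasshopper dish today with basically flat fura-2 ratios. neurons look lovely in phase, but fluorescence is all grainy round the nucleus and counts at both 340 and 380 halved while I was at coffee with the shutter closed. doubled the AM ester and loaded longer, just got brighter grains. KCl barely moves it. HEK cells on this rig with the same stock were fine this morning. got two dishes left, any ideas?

Your best bet is that the neurons are pumping fura-2 out of the cytosol, both into organelles and into the bath, as cultured locust neurons do with several common AM dyes. Losing both signals in the dark rules out bleaching, and dye trapped in grains barely sees a KCl response. Heavier loading just fills the grains.

Switch to Cal-520 AM if you can. It loads locust neurons well, though it needs checking in your cultures. Use 8 µM for 90 minutes at 30 °C in L15 with 10 mM HEPES, pH 7.3, and record ΔF/F with FITC filters.

If you only have fura-2 today, blocking organic anion transporters may help. Go back to 2 to 3 µM ester with 0.02% Pluronic for 20 to 30 minutes at room temperature. Put 2.5 mM probenecid in the loading, wash and recording solutions, including the KCl. Dissolve the free acid in a little NaOH and recheck the saline's pH. Allow 15 minutes for de-esterification, then image straight away, starting with a brief KCl pulse. If there's no probenecid, try 100 to 250 µM sulfinpyrazone, or load for just 15 minutes and record promptly.

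With either dye, look for an even glow that survives ten minutes with the shutter closed, and finish with 5 to 10 µM ionomycin. If KCl did nothing, a big jump points to the neurons or your KCl solution, while little change suggests trapped or uncleaved dye.

Hold the last dish until you've seen that result. If grains persist, save it for Cal-520 AM, or fura-2 salt through a patch pipette if that fails too.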